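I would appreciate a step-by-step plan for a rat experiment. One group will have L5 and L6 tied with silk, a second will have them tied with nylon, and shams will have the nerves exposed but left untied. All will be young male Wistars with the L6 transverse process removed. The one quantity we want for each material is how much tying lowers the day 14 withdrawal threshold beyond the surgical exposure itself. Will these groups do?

They will. Shams need further scrutiny when someone wants to call them recovered or pain-free. Two weeks after this exposure, at least some rats of this kind react excessively to above-threshold forces even though their thresholds resemble those of unoperated animals. Reports differ from lab to lab, so anyone making that claim should check graded responses against naive rats. You are asking what tying adds to the exposure, and your shams provide precisely that comparison, sore or not.

1. Specify the operated-side threshold on day 14 as the primary outcome. Calculate group sizes from the smallest difference worth detecting and your lab's usual variability, and write down exclusion rules, including motor deficits.

2. Habituate the rats to the testing chambers and measure preoperative thresholds with your standard von Frey procedure.

3. Randomise within each surgery day. Reveal the assignment to the surgeon only once the nerves are exposed, so that the dissection cannot depend on the group.

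4. Use the same suture gauge for both materials. Keep bone removal, anaesthesia, closure and postoperative care alike for all rats, because your interpretation rests on the groups sharing everything except the ties. This step deserves the most care.

5. On day 14, have a tester who does not know the assignments repeat the measurements in mixed order. All the rats will have the same incision, which helps with blinding.

6. Model log threshold by group, with baseline log threshold and surgery day included. Estimate silk minus sham and nylon minus sham, using Dunnett-adjusted confidence intervals because the comparisons share a control.

7. Convert the differences back to threshold ratios, show the individual animals, and describe each ratio as the effect of ligation relative to exposure alone.

Proceed with the silk, nylon and sham groups as you proposed.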